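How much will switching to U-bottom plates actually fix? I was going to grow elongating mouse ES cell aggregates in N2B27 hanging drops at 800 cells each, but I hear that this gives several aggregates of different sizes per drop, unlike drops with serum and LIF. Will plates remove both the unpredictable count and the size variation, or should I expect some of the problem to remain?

Expect them to settle the count, since round-bottomed wells give one aggregate apiece in N2B27, whereas your drops would give several unequal ones.

I can't put a figure on the size variation. Equal seeding should give similar sizes, but wells aren't proven better or more uniform head to head. Seeding number and differences between runs could contribute to the contrast alongside the vessel.

They are still your best bet. Switch to non-adherent, round-bottomed 96-well plates, start near 300 cells for elongation, and measure diameters before describing the batch as uniform.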